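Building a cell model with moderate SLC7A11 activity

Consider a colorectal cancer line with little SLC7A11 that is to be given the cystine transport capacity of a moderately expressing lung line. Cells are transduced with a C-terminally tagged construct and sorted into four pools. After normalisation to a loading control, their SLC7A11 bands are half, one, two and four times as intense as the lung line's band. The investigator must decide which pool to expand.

Retain all four until transport has been measured. The pool with the equal band is likely to fall short, and a darker one is the better prospect. Even moderately expressed transgenic SLC7A11 tends to yield less uptake than an equal amount of endogenous protein, probably because other transporters compete for its trafficking partner, SLC3A2.

Seed the pools, parent and lung line in 12-well plates. Give unstressed cultures medium containing 5 µM cystine and 0.04 µCi of [14C]cystine per well, stopping while accumulation is still linear. Verify specificity with erastin. Express background-corrected counts per cell as a multiple of the parental value. Moderate lines typically lie at about two- to fivefold, although the lung line defines the target here.

Expand the pool that meets this target, name it by its uptake, and confirm that its peroxide response resembles the lung line's. If none reaches the target, generate higher expressers.

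No standard band ratio can replace the assay. The discrepancy is documented in few lines, and tags or cell background may contribute to it.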